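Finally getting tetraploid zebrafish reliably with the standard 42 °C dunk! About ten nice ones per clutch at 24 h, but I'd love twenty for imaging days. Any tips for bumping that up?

If your standard dunk starts at 13 or 22 minutes after fertilization, try 18 minutes, still for two minutes at 42 °C. Embryos tend to tolerate heat best then, between pronuclear fusion and the first mitosis. The gain per clutch is uncertain and the window can shift, so split a few clutches among your current time and 16, 18 and 20 minutes to check.

- Fertilize in vitro and hold at 28 °C so the eggs stay synchronized.
- Use a mesh basket for quick transfers into and out of the hot bath.
- Keep embryos that pause at either one or two cells, then resume dividing one cycle behind unshocked siblings. Confirm a few with chromosome spreads.

If you're still short of twenty, just do a second clutch on imaging days, staggered by five minutes.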